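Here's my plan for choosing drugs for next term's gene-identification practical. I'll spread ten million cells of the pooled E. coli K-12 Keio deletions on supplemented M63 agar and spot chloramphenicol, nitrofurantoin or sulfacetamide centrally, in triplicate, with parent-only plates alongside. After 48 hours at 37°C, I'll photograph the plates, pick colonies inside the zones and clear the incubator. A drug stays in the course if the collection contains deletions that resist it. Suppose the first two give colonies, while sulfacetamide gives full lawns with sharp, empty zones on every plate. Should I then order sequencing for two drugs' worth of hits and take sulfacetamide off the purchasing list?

What has to happen for a resistant deletion to be counted? It must be in the pool, grow inside the zone and form a visible colony before the plates are discarded.

Could it be missing by chance? That seems unlikely. Ten million cells across about four thousand strains gives roughly 2,500 of each per plate. Even a narrow ring should hold many copies. Could the supplements be cancelling sulfacetamide? Folate end products can do that, but sharp, empty zones show that the drug works. Could the hits on the other drugs be spontaneous mutants? Some could, especially with nitrofurantoin. The parent plates will show how common those are.

What about time? Here I have no evidence. The full lawn tells me that cells grow quickly where there is little drug. It says nothing about resistant cells inside the zone. Sulfacetamide starves cells of folate and mostly stalls them. A deletion is unlikely to remove that block completely. More plausibly, it eases the demand for folate or shifts precursor supply, allowing slow growth. On a defined medium, that colony could take several more days to appear.

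Would the controls reveal this? No. The parent zones would be empty either way, and all three replicates share the same deadline. Colonies on the other two drugs only validate the timing for those drugs. So I think there is a substantial risk of a false negative, though I cannot promise that late colonies exist.

I would sequence the chloramphenicol and nitrofurantoin hits if they clearly exceed the parent background, but keep sulfacetamide on the list for now. Keep its pool and parent plates at 37°C for about a week, protected from drying. Then retest any late colonies beside the parent on fresh drug, since drug spreading could let sensitive survivors regrow. If nothing passes, drop it from this practical.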